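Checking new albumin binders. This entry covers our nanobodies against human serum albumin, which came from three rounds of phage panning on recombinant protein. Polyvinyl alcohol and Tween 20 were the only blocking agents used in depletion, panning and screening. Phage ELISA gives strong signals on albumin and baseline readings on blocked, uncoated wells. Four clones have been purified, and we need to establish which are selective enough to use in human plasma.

Use the standard panel, built around albumin's relatives in plasma. A blocker protein takes priority when it is related to the target, because depletion can leave cross-reactive clones behind. Polyvinyl alcohol and Tween contain no protein, so that concern does not apply.

1. Titrate albumin, afamin, α-fetoprotein and vitamin D-binding protein, since samples may contain all four.
2. Include an unrelated protein to detect stickiness, and an unselected nanobody to check that binding was acquired.
3. Report Kd(homologue)/Kd(target), keeping assay orientation and fitting model constant so that the values are comparable.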